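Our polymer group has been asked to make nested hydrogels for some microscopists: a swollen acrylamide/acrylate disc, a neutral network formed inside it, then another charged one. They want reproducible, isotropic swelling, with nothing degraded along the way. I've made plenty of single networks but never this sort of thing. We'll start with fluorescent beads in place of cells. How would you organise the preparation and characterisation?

I'd make three interpenetrating bis-crosslinked networks, keeping crosslinker low so that the earlier ones can stretch without cleavage. Expansion revealing is the closest protocol. Aim for about 4x initially and 15 to 20x finally, starting from these w/v compositions:

- Cast the first gel about 200 µm thick from 8.6% sodium acrylate, 2.5% acrylamide and 0.075% bis in PBS with 2 M NaCl. Cure with 0.2% each APS and TEMED for two hours at 37 °C, then swell in water.
- Infiltrate with salt-free 13.75% acrylamide and 0.04% bis, and cure at 45 °C for two hours. This holds the first network open.
- Infiltrate with the first mix at 0.04% bis, cure at 60 °C for an hour, and change the water until the size plateaus.

Before each later infiltration, quench pendant vinyl groups from the bis, which can graft the networks together and restrict swelling. Use 0.2% each APS and TEMED in monomer-free water for 2.5 hours at 37 °C, then wash in water for 30 minutes at 37 °C and 30 at room temperature. The benefit varies by recipe, so include unquenched discs.

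For both later castings, use about 0.025% each APS and TEMED, soak twice for 30 minutes in cold solution, and cure between coverslips under nitrogen. Trim off surplus gel, which swells differently.

Measure diameter, thickness and mass at every stage across three batches. Register images of the same bead field before and after swelling, aiming for residual errors within a few percent of distance. Use covalently anchored beads, including 100 to 200 nm ones, and check that their fluorescence survives quenching.

If swelling stalls despite quenching, reduce bis in the first two networks. If gels tear, raise it slightly. Reject strongly yellow acrylate stocks, and cut discs asymmetrically to track orientation.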